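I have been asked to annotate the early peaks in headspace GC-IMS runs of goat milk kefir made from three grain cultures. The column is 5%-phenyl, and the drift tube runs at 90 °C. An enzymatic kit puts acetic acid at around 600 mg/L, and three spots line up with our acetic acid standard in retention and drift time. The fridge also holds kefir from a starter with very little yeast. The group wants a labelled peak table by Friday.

First I must test whether we can see the acid in kefir at all, since even 700 mg/L can go undetected. I will run the low-yeast kefir if it assays at least as high, or else spike acid at matched pH. If the spots fail to appear or grow, acid is an unlikely source.

The match is insufficient because ethyl acetate and diacetyl together can imitate all three spots. Labs differ on this, so I will check our instrument with separate standards of all three compounds, plus ethanol for its tail. If the acid fails my test, I will tentatively relabel only spots matching those aroma standards, note the overlap, report the kit value and seek GC-MS confirmation.

Should diacetyl overlap the acid, I will run 50 ppm acid with 0.1 ppm diacetyl at drift temperatures from 60 to 140 °C, hardware permitting. I want the lowest that separates them, perhaps 120 °C. Then I will recheck the standards and an ethanol-rich kefir, examining ethyl acetate separately. A polar column is my fallback.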